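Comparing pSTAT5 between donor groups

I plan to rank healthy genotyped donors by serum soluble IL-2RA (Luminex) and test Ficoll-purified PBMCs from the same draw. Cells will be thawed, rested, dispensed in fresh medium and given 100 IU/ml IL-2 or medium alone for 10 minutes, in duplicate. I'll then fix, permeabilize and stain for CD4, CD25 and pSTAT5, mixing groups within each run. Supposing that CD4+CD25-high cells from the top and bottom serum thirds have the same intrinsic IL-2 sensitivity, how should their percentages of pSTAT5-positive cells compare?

The obvious difference between the groups is soluble receptor, which could bind IL-2 and reduce the dose reaching cells from high-serum donors. The medium-only control would not cancel this, because it contains no added IL-2. However, Ficoll separation, washing, thawing and transfer to fresh medium remove essentially all donor serum. Even undiluted healthy serum contains only roughly tens of picomolar receptor, against a dissociation constant of roughly 10 nanomolar or more and an IL-2 dose of a few hundred picomolar. Appreciable sequestration would need about a hundred times the serum concentration, far beyond carryover or ten minutes of shedding.

A second possibility is that the CD25-high gate captures different cells in each group, since IL2RA genotype can influence both soluble and surface receptor. Mixing groups within runs would not remove that difference. Yet 100 IU/ml is near saturation for cells with abundant high-affinity receptor, so modest differences in CD25 density should scarcely alter the fraction responding. One group's gate would have to include substantially more unresponsive cells, which is unlikely with consistent gating and conflicts with the assumed equal sensitivity.

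The top and bottom thirds should therefore show essentially the same percentage of pSTAT5-positive cells, probably a large majority after IL-2, with low values in medium alone. Serum receptor ranks the donors but is effectively absent from the stimulation. Because the dose is near saturation, an observed match would not by itself prove equal sensitivity; that separate question would need lower doses.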